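Set your deadline by the quick, and you will count the slow as failures.

Take a veterinary lab typing Campylobacter by its production of hydrogen sulfide. On day three, the indicator paper is white, so the isolate goes down as a non-producer. Leave it until day five, and that paper may well turn black.

Or take a chemist who mixes an enzyme with an inhibitor, dilutes an hour later, and sees activity return. Reversible, apparently. After twelve hours together, though, almost nothing may return, probably because a lasting bond forms slowly. Each has mistaken speed for ability.

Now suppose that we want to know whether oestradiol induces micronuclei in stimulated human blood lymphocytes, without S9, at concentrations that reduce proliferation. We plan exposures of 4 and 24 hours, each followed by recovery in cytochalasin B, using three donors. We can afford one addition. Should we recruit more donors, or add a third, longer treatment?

Look at the clock: we're slowing our subjects without allowing them any more time. If their answer comes late, repeating the early question won't reveal it. Our one-day treatment could be that white paper, or that hasty dilution, and extra donors would just make us surer of a false negative.

In lymphocytes, that's only a suspicion. But in TK6 lymphoblastoid cells, one day of oestradiol can miss micronuclei that two days reveal, even with cytotoxicity and recovery, probably because cells must divide while exposed. So take the longer treatment. Expose for 48 hours, wash, and allow about 23 hours in cytochalasin B, checking that this yields enough binucleate lymphocytes. Set its toxicity limit separately, include matched controls, and withhold any negative verdict until you've scored it.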